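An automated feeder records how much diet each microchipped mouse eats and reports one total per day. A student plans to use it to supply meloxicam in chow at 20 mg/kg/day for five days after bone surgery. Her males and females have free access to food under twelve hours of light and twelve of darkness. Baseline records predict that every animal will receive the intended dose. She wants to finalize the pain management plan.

Question 1. Do the feeder totals demonstrate protection at all hours?

They do not. Mice eat, as they drink, mainly at night, and meloxicam has a half-life of roughly 2.3 hours in this species. Calculate what remains after a pause as 0.5^(hours ÷ half-life). A six-hour pause leaves about one sixth. Afternoon levels may therefore fall below the estimated therapeutic range despite perfect totals.

Question 2. Should she put more drug in the chow?

She should not. Her planned dose and duration, when supplied in water, can already cause gut injury and severe illness, with females most affected. She should agree on another drug or route with her veterinarian and arrange separate cover for the operation and early recovery.

Question 3. How should she check a replacement diet?

Evidence from water does not establish what chow will do. She should collect plasma from both sexes at lights-on and just before lights-off, near the start and end of treatment. She also needs stomach and small-intestine histology, since healthy-looking mice can have lesions, and confirmation of pain relief after bone surgery.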